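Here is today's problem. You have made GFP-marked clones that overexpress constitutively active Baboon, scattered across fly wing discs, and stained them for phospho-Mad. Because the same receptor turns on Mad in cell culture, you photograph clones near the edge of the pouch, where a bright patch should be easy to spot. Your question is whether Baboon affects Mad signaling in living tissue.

Photograph the central clones too, because they may be dark. Edge cells, like resting cultures, have little signal to lose. Ask separately what Baboon contributes and what it removes. It contributes little while dSmad2 occupies its kinase, and it can remove normal BMP signaling, probably by keeping Punt from Thickveins. The sum can fall below normal. To test this, add Punt to the clones, and make Punt-only clones for comparison. If dark patches brighten, titration is plausible, though unproven, since Punt could also help Baboon signal directly.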